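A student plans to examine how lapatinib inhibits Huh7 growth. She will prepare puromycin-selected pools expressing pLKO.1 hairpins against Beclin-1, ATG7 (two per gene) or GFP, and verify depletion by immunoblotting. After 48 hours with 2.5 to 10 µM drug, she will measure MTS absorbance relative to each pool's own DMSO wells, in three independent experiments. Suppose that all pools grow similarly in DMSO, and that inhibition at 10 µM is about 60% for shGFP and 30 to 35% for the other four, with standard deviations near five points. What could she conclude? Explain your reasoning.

MTS reports the reducing activity of a well, which depends on both viable cell number and metabolism per cell. At 10 µM, her control retains about 40% of its signal and the knockdowns retain 65 to 70%. If Beclin-1 and ATG7 played no part in the response, all five pools should sit near 40%. The gap is large relative to the scatter, and similar growth in DMSO argues against slower proliferation explaining the resistance.

Off-target hairpin effects could alter drug sensitivity, but four sequences against two genes would have to produce nearly the same accident. With depletion verified, that is unlikely.

The knockdowns might instead preserve reducing activity per cell, for example by retaining mitochondria. However, normalising to each pool's DMSO wells removes any constant difference. To explain the whole result, they would need roughly 1.7 times the control's activity per cell specifically under lapatinib. Some contribution is possible, but more viable cells is the likelier explanation, and a direct count would confirm it.

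Provided the blots show depletion, she can conclude that Beclin-1 and ATG7 are needed for lapatinib's full inhibitory effect in Huh7 cells, as measured by MTS. Knockdown removes roughly 40 to 50% of the inhibition at 10 µM, supporting a contribution from autophagy. The remainder could reflect residual protein or other mechanisms. Because MTS does not separate death from slowed division, the result does not by itself establish autophagic cell death.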